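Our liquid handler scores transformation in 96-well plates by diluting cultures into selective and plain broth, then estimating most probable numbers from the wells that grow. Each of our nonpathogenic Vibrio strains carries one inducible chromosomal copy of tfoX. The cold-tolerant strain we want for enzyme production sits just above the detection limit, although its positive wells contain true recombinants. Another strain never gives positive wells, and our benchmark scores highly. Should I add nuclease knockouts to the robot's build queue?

Queue a test of the second competence regulator, QstR, ahead of them. Wherever tfoX is carried, inducing it can leave uptake genes nearly silent if QstR is scarce. Your growth readout cannot distinguish that from destruction of the donor.

Make an inducible tfoX-qstR plasmid, with tfoX-only and empty versions as controls. The tfoX-only version matters because it separates the effect of QstR from extra tfoX copies. Put all three into each strain, induce independent cultures, and dispense equal amounts of strain-matched donor.

For each culture, divide the selective estimate by the plain-broth estimate and compare log ratios. Extend the dilution series so that a gain beyond a hundredfold remains readable. When no selective wells grow, report a frequency below one over the viable cells inoculated into them.

The cold-tolerant strain is your best prospect. Expect little from the benchmark, and do not count on reviving the negative strain. Experience with this rescue is limited, so verify any gain by plating and PCR. If none appears, check quorum sensing and competence gene induction before pursuing the nuclease.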